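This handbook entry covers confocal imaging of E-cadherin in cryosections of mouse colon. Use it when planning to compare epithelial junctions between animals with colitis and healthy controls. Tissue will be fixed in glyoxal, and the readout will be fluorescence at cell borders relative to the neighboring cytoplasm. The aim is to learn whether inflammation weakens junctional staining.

Most people would copy a cell recipe containing acetic acid. In overnight-fixed mouse heart, 0.8% acid can cut N-cadherin signal-to-noise severalfold. Colon may differ, so check first.

1. Prepare plain 3% glyoxal (7.5 mL of 40% stock, 92.5 mL PBS) as your reference.
2. Fix matched pieces of one colon for your usual time in this and your exact acid recipe, so only the fixative varies.
3. Compare E-cadherin pattern and signal against nearby background at identical settings, because targets respond differently.
4. Adopt acid only if it clearly wins and further samples agree. Otherwise, use plain glyoxal.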